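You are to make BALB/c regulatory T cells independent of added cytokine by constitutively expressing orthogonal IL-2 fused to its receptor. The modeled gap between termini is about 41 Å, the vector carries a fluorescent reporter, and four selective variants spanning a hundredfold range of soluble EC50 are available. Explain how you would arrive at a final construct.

Model answer: The available measurements describe separate molecules, whereas the product joins them permanently. Joining promotes occupancy but may shorten the receptor's working life, probably because tight, early engagement leads to degradation. Taking the lowest EC50 could therefore yield a nearly silent fusion, while the useful variant is never cloned.

Limited evidence in mouse Tregs shows that a weak soluble ligand can make the better fusion, without identifying an ideal affinity. I would build all four, each with glycine-serine and CD25-derived linkers of 15–26 residues, because ligands differ in linker preference. After withdrawing cytokine, I would compare phospho-STAT5 with fed and starved controls at 15–18 hours post-transduction and on day three. A single positive stain is insufficient, so my choice would rest on the ratio of day-five to day-one reporter-positive fractions, confirmed by Bcl-2 and dye dilution.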